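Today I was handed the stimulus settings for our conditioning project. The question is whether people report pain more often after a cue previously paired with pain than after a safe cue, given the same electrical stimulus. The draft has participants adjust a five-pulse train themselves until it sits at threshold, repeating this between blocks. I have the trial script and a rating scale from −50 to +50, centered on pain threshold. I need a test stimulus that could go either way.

My concern is that people will choose this level while in charge of it, then judge it when they aren't. It will probably hurt more then, and the painful conditioning trials may sensitize them too. The cause isn't settled, so I need a local estimate of the shift.

I'll calibrate to −5 or lower with a neutral cue, then use one pulse for safe trials, seven for painful ones and three for tests. My instinct says that makes the tests too weak, but the shift can swallow both reductions and leave most of them painful.

So I'll pilot with the computer mixing tests unpredictably among conditioning trials. I want the share of ratings above zero, averaged over cues, near one half. If it's high, I'll try two pulses or −10. Neither is established, so I'll pilot again and check that seven pulses still hurt.

Can I rely on the repeated adjustments? They follow drift, but each recreates the original mismatch. I'll plot current, ratings and proportion painful by block, because rising current could look like habituation while pain is actually increasing. My outcome will be the within-person cue difference.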